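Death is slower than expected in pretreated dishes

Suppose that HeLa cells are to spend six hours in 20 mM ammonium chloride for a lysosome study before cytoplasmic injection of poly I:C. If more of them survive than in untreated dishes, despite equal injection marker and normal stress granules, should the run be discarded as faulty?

Acidification inhibitors do reduce this death. Despite cytoplasmic delivery, complete, rapid killing requires the TLR3 adaptor TRIF as well as PKR, so normal granules don't guarantee it. TRIF signalling becomes lethal when PKR is active, at least partly because cFLIP falls.

Drug protection could reflect side effects, so confirm the pathways genetically. Compare survival over time in parental cells and PKR, TRIF and double knockouts. Also test drug-activated PKR and external poly I:C singly and combined, since external RNA alone kills few cells. Keep the run and add these comparisons.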